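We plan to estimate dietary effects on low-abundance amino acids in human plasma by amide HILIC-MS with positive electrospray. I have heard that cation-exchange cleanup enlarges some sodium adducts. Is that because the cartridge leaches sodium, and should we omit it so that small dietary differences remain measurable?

Added sodium would enlarge the sodium cluster peak, but that peak falls more than tenfold. Meanwhile, most amino acids eluting after sodium do gain [M+2Na−H]⁺ area. Signal depends on both sodium supply and ionization efficiency, and cleanup lowers the first while improving the second. The improvement probably dominates, though this is unproven and better redissolution may contribute.

Adduct size therefore cannot measure leftover salt. Read removal at m/z 226.95, and compare each target's absolute protonated and adduct areas separately. Where your targets gain, keep the cleanup and estimate the dietary effects from cleaned extracts.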